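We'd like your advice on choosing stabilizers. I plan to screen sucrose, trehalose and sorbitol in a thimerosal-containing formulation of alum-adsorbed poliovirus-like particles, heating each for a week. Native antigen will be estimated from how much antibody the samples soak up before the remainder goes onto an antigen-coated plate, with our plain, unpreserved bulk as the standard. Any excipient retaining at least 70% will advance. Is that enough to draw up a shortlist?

Your cutoff needs an accurate scale. Unheated type 1 and 3 particles on aluminum phosphate give a reduced maximum signal and a different slope with 0.005% thimerosal. Expect something similar, which might lift a poor stabilizer above 70%.

On a single plate, serially dilute antigen-free placebo and unstressed 100% and 50% samples, each with and without preservative, and add antibody as usual.

If the placebo holds steady and the curves superimpose, keep your standard. If only the antigen curves move, investigate particle damage before screening.

If the placebo drops, you have interference. Try giving each formulation its own unstressed 4 °C reference, thimerosal included. Fix the sample's logistic plateaus and slope to that reference, and compute retention as 100 × reference EC50/sample EC50. This misses damage the reference has already sustained, so include an unpreserved arm with a separate reference.

Should known samples miss 80–120% recovery or exceed 20% relative standard deviation, try stripping out thimerosal or leveling it across wells. If they pass, apply your cutoff and shortlist on retention under heat.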